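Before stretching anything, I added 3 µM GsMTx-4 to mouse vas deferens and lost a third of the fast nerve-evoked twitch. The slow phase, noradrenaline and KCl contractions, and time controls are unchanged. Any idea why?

The likeliest explanation is that GsMTx-4 is inhibiting the purinergic part of transmission, probably at P2X1 receptors. The fast twitch is driven mainly by ATP acting on smooth muscle P2X1, whereas the slow phase is mainly noradrenergic. Normal noradrenaline and KCl responses argue against an effect on L-type channels or the contractile machinery, and the intact slow phase makes general nerve block unlikely. The peptide acts through the lipid bilayer, so its effects need not be confined to stretch-activated channels. At about your concentration it can partly inhibit P2X1 responses in platelets, though whether it does so in smooth muscle is uncertain.

To find out, apply a submaximal dose of α,β-methylene ATP, around 1 µM, before and after your usual peptide incubation. Wash it out as soon as the contraction peaks and allow about 30 minutes between doses, because P2X1 desensitises readily. Run the other vas as a vehicle control, and match the segments, since the prostatic end is more purinergic. A smaller contraction places the effect on the muscle, consistent with P2X1 inhibition.

If that response is unchanged, reduced ATP release comes next. A modest prejunctional effect can show up in the twitch while sparing the slow phase. Intracellular recording would separate the two: smaller evoked junction potentials with normal spontaneous amplitudes suggest reduced release, while a fall in both suggests a postjunctional action. A less likely possibility is that resting tension already engages mechanosensitive channels. Compare percentage inhibition at two or three preloads, as this would predict more inhibition at higher tension.

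For the stretch study, try 0.3, 1 and 3 µM to see whether any concentration affects the stretch response while sparing the baseline twitch. If none does, remove the purinergic component with NF449 or sustained α,β-methylene ATP desensitisation and study what remains, with and without peptide. If the twitch itself is your readout, normalise to the post-peptide baseline and include a comparison with enough NF449 to reduce it by a third. Stretch effects that the peptide blocks but NF449 spares would be much better evidence for mechanosensitive channels.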